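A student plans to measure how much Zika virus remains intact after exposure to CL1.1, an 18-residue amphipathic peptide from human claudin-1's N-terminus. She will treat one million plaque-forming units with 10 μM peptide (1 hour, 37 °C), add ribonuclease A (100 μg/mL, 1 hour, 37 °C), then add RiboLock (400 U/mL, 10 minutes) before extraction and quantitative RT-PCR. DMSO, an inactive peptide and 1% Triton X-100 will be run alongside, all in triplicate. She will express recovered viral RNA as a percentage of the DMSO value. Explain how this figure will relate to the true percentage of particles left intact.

The figure should be a good approximation of the percentage of initially intact particles that remain intact, provided the Triton control falls close to zero.

An intact envelope keeps ribonuclease A away from the genome, whereas a breach large enough to admit the enzyme allows the RNA to be digested. Each particle carries one genome, so surviving RNA is proportional to the number of protected particles, whether or not they are infectious. Free RNA in the stock is destroyed in every tube, and dividing by the DMSO value accounts for spontaneous decay and shared extraction losses. This amount of RiboLock neutralizes only a small part of the enzyme, so it is the denaturing extraction buffer that stops digestion, equally in all samples.

One might wonder whether the peptide could inhibit the ribonuclease and make broken particles look intact. However, 100 μg/mL is about 7 μM enzyme, so 10 μM peptide would have to bind almost one-to-one and extremely tightly, which there is no reason to expect of a claudin fragment. Even 90% inhibition would leave 10 μg/mL active for an hour, ample for the roughly nanogram amounts of viral RNA present. Inhibition is therefore not a realistic source of bias.

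With the inactive peptide near 100% and Triton near zero, a reading of 20% means that about a fifth of the particles stayed intact and CL1.1 opened the other four fifths.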